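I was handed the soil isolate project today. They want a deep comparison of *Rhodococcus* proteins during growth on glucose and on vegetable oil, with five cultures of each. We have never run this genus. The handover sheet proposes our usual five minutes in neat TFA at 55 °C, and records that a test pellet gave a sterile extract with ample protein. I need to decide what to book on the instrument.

What does that sheet actually establish? The cells died and protein was measurable, but nobody counted peptides. *Staphylococcus aureus* can pass both checks and still give around threefold fewer identifications with TFA than with bead-beating. The evidence is slim and the cell wall explanation unproven, so I cannot predict *Rhodococcus* from it. I have to measure this isolate.

I'll book six pilot runs from one culture, at 2 OD units per preparation. Three get TFA. Three get 2% SDS at 95 °C for 10 minutes, then 0.1 mm silica beads at 6.5 m/s for three 45-second rounds with 90-second rests. I'll spin those down and use SP3 cleanup before reduction, alkylation and digestion.

I need equal peptide injections, one acquisition method and no match-between-runs, otherwise good runs could prop up bad ones. I'll tabulate fully cleaved peptides, coefficients of variation, and proteins with two or more peptides as a share of protein-coding genes.

If acid keeps pace, I'll take the time saving. If it doesn't, all ten samples get bead-beaten.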